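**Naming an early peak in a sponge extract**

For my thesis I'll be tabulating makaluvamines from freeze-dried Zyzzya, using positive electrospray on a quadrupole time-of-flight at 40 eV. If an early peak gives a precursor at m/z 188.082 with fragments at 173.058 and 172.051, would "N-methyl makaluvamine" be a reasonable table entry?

Your precursor, 188.082, fits protonated makaluvamine I, which has no methyl group. Its methylated relatives A and C appear at 202.0975. At your settings, I itself produces both those fragments by losing •CH₃ and CH₄, so they cannot demonstrate N-methylation.

Calibrate, then run authentic I and A alongside the extract. Identify your peak from its precursor formula and a full match to the reference spectrum. If both agree with I, enter it as makaluvamine I. Until then, give the formula and leave N-methylation unassigned.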